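To make rotating rings of actin, experimenters let surface-bound motors drive filaments along curved paths. Rings arise through collisions, yet loading filaments heavily gives fewer of them, and later, probably because crowding stabilises straight streams. More generally, an ingredient that promotes an orderly structure may do so only over a limited range.

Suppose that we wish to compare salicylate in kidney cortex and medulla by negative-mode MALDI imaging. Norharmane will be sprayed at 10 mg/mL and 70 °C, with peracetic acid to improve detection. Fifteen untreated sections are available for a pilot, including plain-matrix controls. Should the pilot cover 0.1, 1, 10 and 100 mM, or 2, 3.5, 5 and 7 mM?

The first design samples a structure-forming step very sparsely, so it can pass directly from insufficient to excessive. Additive concentration corresponds to filament loading, and the crystal coating to the rings, though no common mechanism is implied. Missing the productive range would cost us sensitivity in whichever region holds less drug.

Where that range lies has to be measured. For this spray it is near 5 mM, where crystals are smallest and most uniform, which probably aids the signal. There is little gain at 1 mM, and 10 mM is inferior to no additive. Choose the second design. Dry equal droplets of 1 mM salicylate on three sections per condition, spray, and divide the intensity at m/z 137.02 by the control's. Examine the crystals microscopically on the kidney itself, since glass can mislead. Among fine, even coatings with equally convincing gains, use the lowest concentration.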